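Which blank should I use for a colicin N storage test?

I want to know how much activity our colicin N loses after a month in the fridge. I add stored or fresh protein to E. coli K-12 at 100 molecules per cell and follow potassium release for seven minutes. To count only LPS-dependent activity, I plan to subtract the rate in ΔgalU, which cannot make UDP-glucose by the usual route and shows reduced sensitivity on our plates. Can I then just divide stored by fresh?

Best answer: Change the blank first. At this dose ΔgalU releases potassium almost as fast as wild type, so you would subtract most of the real activity and divide one small, noisy difference by another.

GalU only supplies the precursor, and that block can leak. With about a million LPS molecules per cell, a small glucosylated remainder could serve your entire dose. That explanation is plausible, but confirming it requires LPS analysis.

Use ΔwaaF, which stops core assembly before the glucose. ΔwaaG, lacking the glucose transferase itself, also stays flat in short runs. Plates cannot make this choice for you: ΔwaaG and ΔgalU both look partly sensitive, which overstates the first strain's efflux and understates the second's.

1. Zero each trace at addition and subtract that strain's untreated drift.
2. Accept the blank only if treated and untreated traces match in at least three independent runs at your dose.
3. Subtract its corrected initial slope from the parent's for each preparation.
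4. Divide stored by fresh, checking with dilutions that slope is proportional to active protein.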